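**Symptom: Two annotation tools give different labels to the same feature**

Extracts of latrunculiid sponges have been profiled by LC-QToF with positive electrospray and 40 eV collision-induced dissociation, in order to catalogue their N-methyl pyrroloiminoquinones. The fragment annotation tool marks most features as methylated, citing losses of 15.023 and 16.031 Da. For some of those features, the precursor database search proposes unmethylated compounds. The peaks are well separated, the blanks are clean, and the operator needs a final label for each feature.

**Likely cause**

Pyrroloiminoquinones need no methyl group to lose •CH₃ or CH₄. Their core apparently rearranges, by an unknown mechanism. Narrowing the mass tolerance will not help, because the departing formula is the same either way.

**Remedy**

1. Withdraw every label based solely on these losses. This is the most important correction.

2. Determine your mass bias from known compounds. Below, four-decimal values are calculated, while two-decimal values are approximate observations that may read slightly low.

3. Establish each feature's class. HCN and CH₃NO losses point to unbranched makaluvamines, and CO losses point to damirones among similarly small compounds. Ions at m/z 249–251 suggest discorhabdins, while m/z 211.04 suggests tsitsikammamines.

4. Within the class, seek an additional CH₂ (14.0157 Da) over the unmethylated parent in both the precursor and the core-retaining fragments. The protonated makaluvamine core moves from 188.0818 to 202.0975, and the tsitsikammamine fragment moves from 145.03 to 159.05.

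5. Account for other substituents. Add 77.9105 Da per retained bromine, and consider O-methyl, S-methyl and side-chain carbons. Unmethylated makaluvamine D, for instance, gives m/z 201 by keeping one side-chain carbon.

6. Record "putative N-methyl" when formula and shifted fragments agree, or when an N-methyl reference spectrum matches. Record "putatively unmethylated" when equivalent evidence supports a methyl-free compound, regardless of methyl loss. Leave the rest unassigned.

**Verification**

Confirm that these steps distinguish methyl-free makaluvamine I from N-methylated makaluvamine A under your conditions. No intensity cutoff is established, so use methyl-loss intensity only if several standards of each kind separate cleanly within the class. To locate a methyl, use NMR or match a standard's retention time and spectrum.

**Limitations**

This procedure is unvalidated and rests on mostly putative annotations from one QToF at one energy. Putative 16,17-dehydro tsitsikammamines lack these markers, and discorhabdins have no established N-methyl marker.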